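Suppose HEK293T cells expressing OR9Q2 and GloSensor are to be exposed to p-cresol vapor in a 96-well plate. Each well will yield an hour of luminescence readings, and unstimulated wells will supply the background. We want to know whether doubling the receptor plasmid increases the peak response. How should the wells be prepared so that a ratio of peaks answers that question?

Start from how the light arises. Odorant enters the medium and activates the receptor, cAMP rises, and the reporter brightens. For plasmid dose d and medium volume V, the response at time t is:

R(t, d, V) = stimulated light − unstimulated light.

The subtraction isolates the odorant's effect only if the two wells otherwise match, so the blank needs the same d and V.

Call the maximum of this curve P. Diffusion distance alone suggests that shrinking V should help. In fact, it weakens the response:

P(d, 20 µL) ≈ P(d, 50 µL) / 3.

Now form the ratio you want:

Q = P(2d, V₂) / P(d, V₁).

If extra plasmid did nothing, but V₂ were 50 µL and V₁ were 20 µL, Q would still be about three. Attributing Q to plasmid therefore requires V₁ = V₂. Setting both to 20 µL meets that requirement but sacrifices most of each peak.

So leave 50 µL in every well, including blanks, subtract the matching blank at each time point, and divide the corrected peaks.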